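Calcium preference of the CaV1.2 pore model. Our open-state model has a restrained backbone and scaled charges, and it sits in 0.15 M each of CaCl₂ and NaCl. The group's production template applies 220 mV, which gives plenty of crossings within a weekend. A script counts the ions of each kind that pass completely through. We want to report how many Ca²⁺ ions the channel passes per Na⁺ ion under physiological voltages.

1. Lower the template voltage to about 100 mV or less. Selectivity depends on resident Ca²⁺ blocking Na⁺, and a preference of tens to one can fall to roughly even by 200 mV. Extra crossings at 220 mV only sharpen the wrong ratio.

2. Set the field using V = fELz, where f is the charge-scaling factor, E the input field and Lz the box height. Ratios are comparable only at matched effective voltage.

3. Gain events through longer runs and replicates. Budget tens of microseconds, since you can expect only a few Ca²⁺ crossings per microsecond and far fewer for Na⁺.

4. Run NaCl alone at the same voltage, and compare Na⁺ conductance and filter occupancy with the mixture. An intact block should suppress Na⁺ conductance hundreds of times over.

5. Give both counts and a confidence interval, because a handful of Na⁺ events leaves severalfold uncertainty.

6. Report any 220 mV results separately. The threshold rests on limited simulations and may differ in our model, which comparing the two series will help reveal.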